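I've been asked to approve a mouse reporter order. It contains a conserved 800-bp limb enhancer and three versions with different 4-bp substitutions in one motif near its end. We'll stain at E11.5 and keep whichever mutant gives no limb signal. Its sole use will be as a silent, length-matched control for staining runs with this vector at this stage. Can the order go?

These constructs alter a small piece of a cooperative system without taking it out. An altered piece may interfere with the rest, so failure needn't mean that its normal contribution was essential. Indeed, several substitutions can silence a limb enhancer that still works when the region is deleted, perhaps through a disrupted complex, or because deletion also removes a repressor. A claim of required activation would call for truncations, then inversions and neighbouring mutations if they disagreed.

That could well be happening at our motif. But we only want a construct of the same length that doesn't stain, and it serves equally well whether it has lost an activator or jammed the whole enhancer.

I'll approve the order as written. We'll stain the mutants beside the wild type, genotype the embryos, and keep a version that is consistently blank in confirmed transgenics.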